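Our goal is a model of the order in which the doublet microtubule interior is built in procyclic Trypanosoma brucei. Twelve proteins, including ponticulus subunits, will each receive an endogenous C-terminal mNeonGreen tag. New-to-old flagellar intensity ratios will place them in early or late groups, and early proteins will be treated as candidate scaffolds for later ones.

Group assignments will require matching N-terminal mNeonGreen fusions with native 3′ UTRs, using TrypTag images where available. C-terminal tags disrupt old-flagellum enrichment for two ponticulus subunits, which risks casting late arrivals as scaffolds. For unrelated proteins, the comparison is precautionary. Using fast-maturing mNeonGreen throughout limits false late assignments.

We will compare ratios at matched new flagellum lengths. Enrichment in old flagella with only the N-terminal tag will suggest late addition, but equal antibody staining of both flagella in untagged cells would overturn that reading. Proteins with unresolved conflicts will stay out of the model.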